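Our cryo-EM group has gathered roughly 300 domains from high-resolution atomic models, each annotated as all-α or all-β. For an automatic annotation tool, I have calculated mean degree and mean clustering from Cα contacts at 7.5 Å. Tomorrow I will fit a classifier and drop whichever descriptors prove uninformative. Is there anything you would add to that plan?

Tomorrow's fit could wrongly condemn both descriptors, because 7.5 Å makes helical and sheet networks look alike. Their differences emerge near 5.5 Å and collapse by 5.0 Å, where mostly chain links remain.

Before dropping anything, recalculate both from 5.0 to 8.5 Å, sampling densely under 6 Å and preserving sequence neighbours. Refit a two-variable logistic classifier each time, select the distance on training domains, and note how narrow the useful range is. These distances are established only for high-resolution crystal structures, so verify both classes on cryo-EM families kept out of training.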